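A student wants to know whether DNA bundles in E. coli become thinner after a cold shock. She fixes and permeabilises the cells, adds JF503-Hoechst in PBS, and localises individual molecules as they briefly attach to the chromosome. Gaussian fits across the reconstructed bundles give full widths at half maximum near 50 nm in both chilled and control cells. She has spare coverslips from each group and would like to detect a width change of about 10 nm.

Each recorded position is a binding site plus a localisation error of standard deviation σ. Variances add, so for Gaussian profiles the observed width W and true width w obey W² = w² + (2.355σ)².

Suppose σ is 18 nm. Blur alone then spans 42 nm, and bundles 20 and 30 nm wide appear as 47 and 52 nm. With σ at 12 nm, they appear as 35 and 41 nm, and subtracting the blur becomes less sensitive to errors in σ.

Since σ scales approximately as 1/√N for N photons, that improvement requires about twice the signal. Binding sets when spots appear, but the surrounding solution affects their brightness, so PBS is not automatically adequate. Roughly the required gain is expected from fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, finally adjusted to pH 8.0. Binding durations remain similar despite the thiol.

She should reimage both groups in this mixture, measure σ by nearest-neighbour analysis, and calculate w from those same unmerged localisations. The mechanism is unsettled, so she should confirm brightness and event duration against PBS on the same cells.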